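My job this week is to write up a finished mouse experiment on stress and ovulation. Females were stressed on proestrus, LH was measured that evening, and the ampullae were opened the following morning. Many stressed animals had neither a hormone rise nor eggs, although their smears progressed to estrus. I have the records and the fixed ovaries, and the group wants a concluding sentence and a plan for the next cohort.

It is tempting to write that stress blocked ovulation, but nobody looked below the ampulla. Eggs released early could have traveled there by morning, leaving exactly these records. The smears cannot help me, since estradiol produces estrous cytology with or without ovulation.

I can defend this sentence: "In these mice, no surge was detected within the sampling window and no oocytes were found in the ampullae, indicating disruption of normally timed ovulation." Early, delayed and blocked ovulation all remain open. Meanwhile, I will have the ovaries examined for fresh corpora lutea.

For the next cohort, my priority is teasing open the entire oviduct whenever the ampulla is unswollen or empty, and logging egg position, number and any damage. I will collect intact pairs 16 to 17 hours after the expected LH peak, verify ampullary cumulus masses in controls, and score surges separately. A negative will require both tubes to be searched and empty. Eggs further down would suggest early release without proving an early surge, and I would check that timing with an earlier collection.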